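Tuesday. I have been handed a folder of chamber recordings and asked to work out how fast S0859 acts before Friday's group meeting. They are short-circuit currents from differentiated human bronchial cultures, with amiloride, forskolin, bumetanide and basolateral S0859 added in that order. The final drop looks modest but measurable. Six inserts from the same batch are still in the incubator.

I am tempted to fit from the event marker, but S0859 gives these cells a little temporary lift in current first. That would hide early inhibition and skew my τ. The lift doesn't need CFTR, and CaCCinh-A01 inhibits it, so calcium-activated chloride channels are the likely source. Its duration isn't established, so I need my own measurement.

I'll run the spares through the same sequence with CFTRinh-172 added before forskolin, comparing S0859 against vehicle. Then I'll fit the old files to a plateau plus A·exp(−t/τ), beginning where the lift has ended.

Could I subtract the blocked response instead? I can, approximately, if it lands back on baseline. Some preparations lose current to S0859 even without CFTR, and if mine do, I'd be deleting inhibition I want to measure.

Suppression would mean fresh recordings, plus showing that CaCCinh-A01 both removes the lift and leaves CFTR current alone. That can wait.

For Friday, I'll show an apparent τ if it stays put when I trim more early points. If too little decay remains, I'll show only the plateau drop.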